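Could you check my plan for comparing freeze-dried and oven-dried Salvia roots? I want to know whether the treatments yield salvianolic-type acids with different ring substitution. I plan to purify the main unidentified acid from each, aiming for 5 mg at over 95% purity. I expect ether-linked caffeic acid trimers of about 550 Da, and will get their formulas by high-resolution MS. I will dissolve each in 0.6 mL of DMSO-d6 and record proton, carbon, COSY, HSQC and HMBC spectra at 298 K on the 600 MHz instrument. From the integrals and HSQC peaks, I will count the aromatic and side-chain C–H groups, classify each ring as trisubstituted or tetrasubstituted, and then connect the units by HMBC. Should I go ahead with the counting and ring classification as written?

The amount is adequate: 5 mg divided by 550 g/mol is about 9 µmol, which in 0.6 mL gives 15 mM. Impurities below 5% should not mimic whole protons, and the formula will constrain the structure. Phenolic hydroxyls can intrude on aromatic integrals in DMSO, but they give no HSQC peak. Overlapping vinyl and aromatic signals should mostly separate by carbon shift and the roughly 16 Hz trans coupling.

The counting also requires every C–H to give a visible signal at 298 K, which neither purity nor concentration guarantees. A crowded, ether-linked trimer could have hindered rotation or aggregate through its acid and catechol groups, and viscous DMSO would add to the broadening. Exchange at an intermediate rate can flatten proton signals into the baseline and erase their HSQC peaks. A trisubstituted ring could then appear tetrasubstituted while the remaining spectrum looks clean. Differences in residual salt, acid or water between the isolates might even make this resemble a drying effect.

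HMBC would not reliably correct the error, since broad signals decay during its long delay. The formula would reveal missing hydrogens, but these could easily be attributed to unseen hydroxyls. Coupling patterns help, although only where they are resolved. Warming the same tube tests the possibility cheaply.

Go ahead, but before classifying the rings, record proton and HSQC spectra of both samples at about 330 to 340 K. Do this briefly, after the full 298 K set, and repeat the proton spectrum on cooling, because these acids can degrade with heat. If signals appear or sharpen reversibly, count and run HMBC at the warmer temperature. If the counts are unchanged and all carbons in the formula are accounted for, classify as planned. The original counts will probably hold, but hidden signals are a credible risk that could imitate exactly the difference being sought.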